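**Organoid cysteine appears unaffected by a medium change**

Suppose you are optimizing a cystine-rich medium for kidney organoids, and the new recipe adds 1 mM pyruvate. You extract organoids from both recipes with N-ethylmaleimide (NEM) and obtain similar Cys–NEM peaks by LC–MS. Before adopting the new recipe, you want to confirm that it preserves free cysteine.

The usual approach is to accept equal peaks as equal free cysteine, but NEM also strips cysteine from adducts that reverse during handling. The peak represents chemically available cysteine. In bile duct cancer cells with high cystine uptake, added pyruvate raises one cysteine adduct, 2MTDC, without reducing Cys–NEM, and NEM extraction depletes that adduct. Whether this matters in organoids needs testing.

If pyruvate is incidental to the new recipe, equalize it and repeat the assay. If it is essential, extract matching cultures with NEM and with plain 80% methanol, reading 2MTDC and triose phosphates from the latter. React a known quantity of cysteine with excess pyruvate, carry it through both solvents, and use it to estimate the fraction of Cys–NEM attributable to NEM-labile 2MTDC.

A drop in the irreversible triose phosphate conjugates 1DC and 3GC is only corroboration, and counts only when triose phosphates and export are unchanged.

If the bound fraction is small, continue with NEM alone. If it is substantial and differs between recipes, report 2MTDC separately and withhold the claim that free cysteine is preserved.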